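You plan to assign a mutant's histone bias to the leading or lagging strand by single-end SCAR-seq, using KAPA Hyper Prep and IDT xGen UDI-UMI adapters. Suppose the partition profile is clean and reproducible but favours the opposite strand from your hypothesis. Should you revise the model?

Check orientation first. Such libraries appear to report the complement of nascent DNA, which would reverse the score without harming reproducibility.

Put H4K20me2 from MCM2-2A mouse embryonic stem cells through your workflow, uncorrected. It favours the leading strand, so expect negative scores left of initiation zones and positive scores on the right. If it matches, change nothing. If it is mirrored, first try multiplying all identically produced scores by −1 exactly once, then recheck the control. Judge your model with the sign that gets the control right.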